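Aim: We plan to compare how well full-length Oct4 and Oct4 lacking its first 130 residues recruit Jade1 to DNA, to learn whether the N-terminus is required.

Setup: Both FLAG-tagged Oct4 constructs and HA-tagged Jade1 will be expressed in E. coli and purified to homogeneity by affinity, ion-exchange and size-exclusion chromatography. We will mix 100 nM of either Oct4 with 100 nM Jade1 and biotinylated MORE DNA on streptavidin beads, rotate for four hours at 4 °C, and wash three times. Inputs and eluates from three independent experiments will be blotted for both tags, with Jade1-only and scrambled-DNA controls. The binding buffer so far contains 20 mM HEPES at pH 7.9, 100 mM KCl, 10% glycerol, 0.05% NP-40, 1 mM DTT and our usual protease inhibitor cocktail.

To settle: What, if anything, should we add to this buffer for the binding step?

Removing 130 residues changes the size and charge of Oct4 as well as taking away a possible Jade1 contact. The POU domains remain, so we expect the truncated protein to bind MORE DNA, but it might occupy the beads more or less fully than the full-length protein. Less Jade1 could then simply reflect less Oct4. We are already blotting inputs and eluates for both tags, though, so we can judge Jade1 against the Oct4 recovered, with the inputs showing whether the two sizes transfer and stain alike.

The two preparations could also carry different amounts of bacterial nucleic acid or chaperone, which might bridge or block the interaction. After affinity, ion-exchange and size-exclusion steps, that seems unlikely. A nuclease or ethidium bromide would in any case attack or distort the DNA we are using as bait. Phosphatase and deacetylase inhibitors can matter in extracts, where modifications on the N-terminus might be lost over four hours, but our proteins come from E. coli and are mixed without those enzymes. The flexible N-terminus is the part most likely to be clipped, making the two constructs more alike, but we have pure proteins, cold conditions and protease inhibitors, and substantial clipping should show on the FLAG blot.

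Nonspecific sticking is the usual reason to add BSA or competitor DNA. Here the salt, glycerol and NP-40 should limit it, and there is no crowd of other DNA-binding proteins to compete away. The Jade1-only control will reveal direct binding to the DNA or beads, while scrambled DNA will show whether either Oct4 brings Jade1 down regardless of sequence.

That leaves what the proteins need to stay active. Oct4 DNA binding is sensitive to oxidation, which the DTT should cover for four hours in the cold. It needs neither magnesium nor ATP. The PHD fingers of Jade1 need zinc, but folded fingers generally hold it tightly, so a supplement is unlikely to help unless a chelator is stripping it away. Such damage would affect both reactions and could hide recruitment altogether.

We are fairly confident that we should add nothing and go ahead with this buffer, checking only that our usual inhibitor cocktail is the version without EDTA.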